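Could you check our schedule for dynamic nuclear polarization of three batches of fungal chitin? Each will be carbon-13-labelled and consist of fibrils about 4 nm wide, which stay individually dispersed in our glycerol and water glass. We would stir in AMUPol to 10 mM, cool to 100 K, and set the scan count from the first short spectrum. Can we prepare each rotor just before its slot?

Your timetable depends on an additive reaching a solid by mixing alone, which can fail when something screens the target. Cell culture offers a loose parallel, in which an insert membrane hides lipid transfer between cells, possibly by trapping bulky carriers. With whole mycelium, stirring can give no enhancement, probably because the radical stays too far from the wall polymers, and it takes 10–15 minutes of grinding in the solution to reach about 30.

For that to happen, much of the polymer must lie beyond the reach of polarization from the solvent. In your separate fibrils, no chain is more than about 2 nm from it, a distance that proton spin diffusion covers easily.

Keep your schedule. Stir in the radical, pack each rotor before its slot, and set the scans as you proposed.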